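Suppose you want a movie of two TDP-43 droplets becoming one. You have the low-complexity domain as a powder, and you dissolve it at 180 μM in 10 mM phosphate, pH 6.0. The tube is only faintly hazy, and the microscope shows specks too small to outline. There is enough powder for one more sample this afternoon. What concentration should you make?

Make it about 40 μM, and check the pH. You probably wanted to go higher, since more protein means more dense phase at equilibrium. But this sticky domain can stall as tiny, nonfusing droplets when concentrated, so faint haze does not mean you are barely above saturation. Try diluting your first tube twofold with the same buffer. Within minutes it may turn cloudier as droplets grow, though fusion may require further dilution. The window is narrow, and my number rests on thin evidence, so watch whether touching droplets actually merge.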